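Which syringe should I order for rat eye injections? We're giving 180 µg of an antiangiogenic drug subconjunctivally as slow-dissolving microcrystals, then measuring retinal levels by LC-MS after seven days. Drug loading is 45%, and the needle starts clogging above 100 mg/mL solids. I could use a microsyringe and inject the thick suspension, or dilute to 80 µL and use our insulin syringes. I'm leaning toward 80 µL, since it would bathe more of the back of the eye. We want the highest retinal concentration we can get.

Buy the microsyringe and inject about 4 µL, or the nearest volume above that you can deliver consistently. Your dose is 180/0.45 = 400 µg of solids, which fits into 4 µL at 100 µg/µL.

Bathing more sclera sounds helpful, but it also puts the crystals next to more of the conjunctiva's blood supply and lymphatic drainage. That may empty the depot sooner, and big blebs can leak back through the puncture too. For planning, assume that diluting to 80 µL could cost you two thirds or more of your day 7 retinal level.

You'll be working at the clogging limit, so mix before every fill and run several test ejections through your LC-MS to confirm that 180 µg comes out. Aim posteriorly and watch for reflux.

Neither explanation has been demonstrated, and there is little evidence on the size of the benefit, let alone on early peak levels. To check it with your crystals, give both volumes with identical solids, and make sure your assay can quantify the lower concentrations expected after 80 µL.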